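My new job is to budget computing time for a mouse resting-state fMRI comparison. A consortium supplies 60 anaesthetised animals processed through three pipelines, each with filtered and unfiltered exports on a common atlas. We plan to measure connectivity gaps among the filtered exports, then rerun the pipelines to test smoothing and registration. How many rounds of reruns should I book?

The schedule assumes that I already know how the exports differ, yet all I have is their makers' labelling. If an advertised operation never happened, every later experiment searches an incomplete list of causes. I could spend the allocation on smoothing and registration while chasing a gap partly due to filtering.

That's only a suspicion for these mice. Still, in the human ABIDE release, NIAK's "filtered" series inexplicably duplicate its unfiltered ones, although the other three pipelines are band-passed.

I'll therefore book an audit first. For each animal and pipeline, I'll take the maximum absolute difference between exports, with zero meaning an ineffective option. Spectra should show whether power falls above the stated upper cutoff. If filtering differs, I'll match it and recalculate the within-animal gaps in Fisher z. Then I'll book one round for smoothing and one for registration, provided that a gap worth explaining is left.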